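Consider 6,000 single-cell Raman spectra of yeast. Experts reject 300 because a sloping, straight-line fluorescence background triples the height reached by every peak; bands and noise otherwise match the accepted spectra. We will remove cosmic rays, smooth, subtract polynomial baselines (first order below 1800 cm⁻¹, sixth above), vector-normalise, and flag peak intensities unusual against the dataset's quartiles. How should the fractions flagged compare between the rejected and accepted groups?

Quartile-based flagging is designed for data in which a bad sample has unusual values in the variables being tested. It therefore relies on the defect surviving until the test, so it helps to follow your rejected spectra through the processing.

Each is an ordinary yeast spectrum plus a straight line. The peaks reach three times as high because they sit on that line, while their heights above it are unchanged. Smoothing preserves the line, a first-order baseline removes it below 1800 cm⁻¹, and a sixth-order polynomial, which includes the linear terms, removes it above. Vector normalisation then acts on essentially the same bands as in the accepted group. The feature your experts objected to has gone before the detector sees anything.

Could the choice of baseline method leave a usable trace? Curved fluorescence might leave residuals, and a sixth-order fit can distort broad bands, but your background is straight and any band distortion should be shared by both groups. Real fluorescence also usually adds shot noise, which would survive subtraction, but you specify that the noise matches. Neither effect should separate these groups appreciably.

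You should expect about the same fraction flagged in each group. If, for illustration, 5% of accepted spectra are flagged, roughly 15 of the 300 rejects will be too, for reasons unrelated to their fluorescence. To reproduce the experts' decisions, test the fitted baseline's slope or area, or the raw intensities, before correction. If you only need usable band intensities, the corrected 300 may be worth keeping.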